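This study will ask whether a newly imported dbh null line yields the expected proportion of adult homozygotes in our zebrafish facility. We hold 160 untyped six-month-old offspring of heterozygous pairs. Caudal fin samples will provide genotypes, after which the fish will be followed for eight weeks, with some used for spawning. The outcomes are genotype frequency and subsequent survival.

The natural first choice would be to clip under 0.16 mg/ml tricaine and count the survivors. That concentration often kills adult homozygotes, so it could make an anesthetic effect look like poor viability. Reducing it after deaths appear would come too late.

We will therefore use buffered tricaine at 0.08 mg/ml, which homozygotes survive, for every animal from the beginning. Fish will be clipped singly when unresponsive but breathing regularly, then moved directly to fresh water. The bath will never be strengthened. Fish that remain responsive will recover unclipped pending veterinary advice.

The frequency analysis will include dead fish, all of which will be genotyped. We expect N/4 = 40 homozygotes, with a standard deviation of √(3N/16), or about 5.5.

Because the dose is supported only by one laboratory's informal experience, recovery times and deaths through the next morning will be compared by genotype. An excess in homozygotes will be treated as probably procedural. Homozygotes also sometimes die around mating, so spawning will use heterozygotes, and any deaths following it will be reported separately.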